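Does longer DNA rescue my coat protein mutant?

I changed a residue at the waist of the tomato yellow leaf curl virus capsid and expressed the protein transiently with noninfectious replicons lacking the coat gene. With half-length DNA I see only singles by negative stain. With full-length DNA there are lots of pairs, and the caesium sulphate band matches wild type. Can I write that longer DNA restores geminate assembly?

Full-length DNA can yield two kinds of pair, true geminates and "doubles" of distinct isometric shells, and doubles need no working geminate interface. Both band alike because density mainly reflects the protein-to-DNA ratio.

Score your images blind alongside identically prepared wild type. Count a pair as geminate (G) only if a straight dividing line spans its full width. Pairs with two rounded outlines are doubles (D). Including singles (I), report G/(G + D + I). If only wild type has geminates, there is no rescue. Until you have scored them, write "paired particles".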